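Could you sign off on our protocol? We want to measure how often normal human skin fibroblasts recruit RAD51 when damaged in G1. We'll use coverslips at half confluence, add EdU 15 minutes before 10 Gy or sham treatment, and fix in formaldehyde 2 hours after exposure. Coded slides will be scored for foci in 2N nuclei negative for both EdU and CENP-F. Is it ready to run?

Your markers describe a cell at the moment it is fixed, and your question is about two hours earlier. In any population that keeps moving between states, a late snapshot mixes long-standing residents with newcomers, whose marks may have been acquired elsewhere.

At half confluence your cells are cycling, and some irradiated in G2 or mitosis can probably divide in that interval, despite the checkpoint. Their damaged daughters would pass every gate, including EdU, since replication ended before labelling began. You would overestimate recruitment in G1, possibly reporting it where there is none.

So add one control first, because even a correctly identified G1 cell may have inherited its damage. Run both sham and irradiated coverslips with and without a mitotic block: 50 ng/mL nocodazole or vehicle, from 1 hour before irradiation right through to fixation. Remember to include it in the EdU medium. Reject mitotic and 4N cells, count about 200 G1 nuclei per set in each of three experiments, and subtract each sham from its irradiated partner. Provided that S/G2 cells still make foci in nocodazole, a response that persists supports recruitment in G1, and one that disappears probably came through division.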